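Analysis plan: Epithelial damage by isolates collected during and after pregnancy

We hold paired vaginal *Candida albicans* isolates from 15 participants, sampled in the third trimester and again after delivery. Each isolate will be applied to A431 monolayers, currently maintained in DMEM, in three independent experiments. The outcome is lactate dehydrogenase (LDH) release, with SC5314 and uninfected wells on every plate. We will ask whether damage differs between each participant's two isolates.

All infections entering the analysis will use serum-free, phenol red-free RPMI-1640 for both monolayers and inocula. Serum-free DMEM supports little hyphal growth in most vaginal isolates and could push both members of a pair to background, concealing any difference. SC5314 causes damage in either medium and therefore cannot validate the assay alone.

Confluent cells, serum-starved overnight in RPMI, will receive yeasts at a ratio of 1 per 100 cells. Supernatants will be collected by gentle centrifugation after 24 hours at 37°C in 5% CO₂.

These conditions have limited supporting evidence, so a pilot must first confirm monolayer health, visible hyphae and repeatable LDH release by several study isolates. A response confined to SC5314 will trigger a review of conditions before any isolate is classed as nondamaging.

Within each plate, relative damage will equal 100 × (isolate − uninfected)/(SC5314 − uninfected). We anticipate values of about 10–30%. Scores will be averaged across experiments, and we will report the mean within-participant difference with its confidence interval. Hyphal frequency will not substitute for measured damage.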